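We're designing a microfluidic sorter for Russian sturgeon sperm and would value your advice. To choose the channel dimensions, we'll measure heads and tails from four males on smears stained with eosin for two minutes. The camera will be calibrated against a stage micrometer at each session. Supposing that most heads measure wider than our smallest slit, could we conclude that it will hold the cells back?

Scale error is the obvious concern, but your micrometer deals with it.

The harder issue is that you will measure treated cells and build for untreated ones. If making an object visible also changes its size, an accurate ruler still gives the wrong specification.

Two minutes in eosin swells this species' sperm heads, for unknown reasons. Live cells might therefore slip through a slit that your slides say is too narrow, so the conclusion wouldn't follow.

Cutting eosin to seconds gives poor outlines. Diff-Quik also swells heads, despite fixation, and no tested schedule delivers both a true head and a distinct tail. Take your dimensions from Spermac smears, which show both and agree closely with electron microscopy. Fix for 5 minutes, dry for 15 minutes at 37 °C, and use A, B and C for 1 minute apiece, washing after each. Then try the chosen slit with live sperm.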